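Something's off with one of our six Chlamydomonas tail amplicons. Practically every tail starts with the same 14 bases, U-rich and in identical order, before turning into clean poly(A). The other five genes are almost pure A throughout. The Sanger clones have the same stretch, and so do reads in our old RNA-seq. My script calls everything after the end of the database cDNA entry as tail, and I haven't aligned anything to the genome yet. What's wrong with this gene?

Almost certainly nothing is wrong with the gene. The database cDNA probably stops 14 bases before the real cleavage site, so your script counts the end of the 3' UTR as tail. Enzymatic tailing wouldn't give an identical mixed sequence, and the Sanger and RNA-seq data confirm it is in the transcript.

1. Align the last 100 bases of the cDNA plus those 14 to the genome in Phytozome, with low-complexity filtering off. I expect a continuous match.
2. If the stretch is missing, look downstream for a short final exon, or sequence a genomic PCR product from your strain.
3. Extend your reference and rerun, since this gene's tail lengths are currently 14 bases too long.

Check the other five boundaries against the genome while you're there.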